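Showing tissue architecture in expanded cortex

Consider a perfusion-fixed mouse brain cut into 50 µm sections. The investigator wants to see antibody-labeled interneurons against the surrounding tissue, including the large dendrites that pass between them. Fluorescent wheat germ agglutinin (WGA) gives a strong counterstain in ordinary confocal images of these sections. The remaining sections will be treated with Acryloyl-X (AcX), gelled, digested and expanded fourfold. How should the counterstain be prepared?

Use biotinylated WGA from the outset, and copy its pattern onto streptavidin that carries its own gel anchors. AcX attaches through amines, and WGA has few lysines, so much of a direct stain apparently washes away. Neither initial brightness nor the roughly 50% retention of antibodies predicts what remains.

The following amounts are unvalidated starting points. Permeabilize mildly, stain with 5–20 µg/mL biotinylated WGA at least overnight, and wash thoroughly. Apply 10–20 µg/mL acrylamide-modified streptavidin overnight and wash again, avoiding free biotin. This step must precede gelation, because copolymerized streptavidin preserves the pattern when WGA leaves. Anchor the tissue and antibodies with AcX, gel and digest. Remove the protease, add 1 µM biotin-coupled fluorophore overnight, wash and expand.

Major dendrites should be traceable, although labeling will be somewhat sparser and the finest axons will be beyond reach. Evidence for the loss is qualitative and laboratories report mixed results. Check a pilot beside a directly labeled section and one without WGA, then set exposures from the expanded pilot.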